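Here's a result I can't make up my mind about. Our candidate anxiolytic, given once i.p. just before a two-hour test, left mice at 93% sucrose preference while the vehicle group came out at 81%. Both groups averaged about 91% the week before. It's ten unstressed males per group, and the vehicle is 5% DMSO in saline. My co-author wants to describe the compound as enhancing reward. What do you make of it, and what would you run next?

I read this as a fall in the vehicle group that the compound may have prevented. Treated mice moved only from 91% to 93%, while controls lost ten points. The likeliest explanation is the injection. Even in well-handled mice, an unfamiliar i.p. injection just before a short test can raise water intake, lowering preference while sucrose intake barely changes. Stress is the probable but unproven cause, and your anxiolytic may have blunted it. That would be interesting, but it doesn't establish enhanced reward, and with baselines so near the ceiling you could hardly have detected enhancement anyway. The next candidate is discomfort from the vehicle itself, although 5% DMSO is usually tolerated.

Before running anything, plot each animal's change and its separate sucrose and water intakes. Extra water with unchanged sucrose in controls would fit the injection explanation. Two-hour volumes are small, so a couple of leaking bottles or mice that barely drank could also produce the whole gap. Compare groups with baseline as a covariate, and check that the baseline sessions were also two hours long at the same time of day.

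Next I'd run four groups, uninjected, saline, vehicle and compound, randomised by baseline and measured blind, with perhaps 12 to 15 each depending on your variance. If saline and vehicle both fall, the injection is responsible. If only vehicle falls, reduce the DMSO to 1 or 2% if solubility permits, or change vehicle. If neither falls, the original dip was probably noise.

Then repeat after giving vehicle injections before sessions on consecutive days, right up to the drug day, since the response can persist with spaced injections. Allow about two weeks, and judge readiness by water intake on injected days: three sessions running within the uninjected range is a reasonable rule of thumb. Use those as your baseline and keep a vehicle group, dosing 30 minutes ahead throughout if the compound's kinetics allow. A gap that disappears as controls recover suggests the compound was blunting the injection response.

To test your co-author's idea directly, use habituated mice and a sucrose concentration giving about 65 to 75% preference, perhaps 0.25 to 0.5% after piloting. Recheck the vehicle response there, as it may differ with weak sucrose. Lick cluster size is the better follow-up for palatability, and progressive ratio for motivation. Include chow intake and locomotion, since some anxiolytics, notably benzodiazepines, increase feeding or sedate.

For now, I'd write that "sucrose preference remained near baseline after compound treatment but declined after vehicle," and report both volumes.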